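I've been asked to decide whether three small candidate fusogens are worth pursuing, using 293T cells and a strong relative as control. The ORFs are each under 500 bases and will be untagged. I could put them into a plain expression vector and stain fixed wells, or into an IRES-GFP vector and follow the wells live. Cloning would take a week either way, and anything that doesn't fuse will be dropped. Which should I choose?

What bothers me is that a blank result ends the work, and I have no idea how strong these activities are. If I test something marginal with extra machinery attached, a blank could belong to the assembly as easily as to the thing itself. A powerful control would probably work either way and tell me nothing about that.

I'd like to think an IRES is harmless, since it adds no amino acids. Yet weak fusogens that work alone can fail to make detectable syncytia with IRES-GFP behind them. Perhaps too little protein is made, but that's a guess, as the cause is unknown. GFP is translated independently, so green cells wouldn't reassure me. I could watch a live well for days and then discard a real fusogen.

So it's the plain vector. All three candidates and the control go into the same backbone, untagged, with no second ORF on the transcript. I'll add empty-vector wells, check transfection with GFP in parallel wells, and stain nuclei and F-actin at 18 and 48 hours. If the control fails, the negatives don't count. If it works and a candidate doesn't, I'll write "no detectable fusion under these conditions".

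I can make IRES versions for movies later. Should one of them look inactive, I'll check it against the untagged ORF alone before thinking of adding a tag, and the call will rest on that plain construct.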